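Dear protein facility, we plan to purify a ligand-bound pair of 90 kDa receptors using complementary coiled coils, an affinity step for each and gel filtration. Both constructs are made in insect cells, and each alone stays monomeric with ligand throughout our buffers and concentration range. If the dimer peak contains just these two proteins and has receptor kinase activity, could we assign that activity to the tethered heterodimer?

You would be inferring identity from size, which fails whenever something else gives the same reading. In plant gene replacement, for example, DNA inserted at the wrong place can yield a PCR band of exactly the right length. Among receptors, EGFR/HER2 prepared by your method can contain plentiful EGFR homodimers, whose activity would be credited to the mixed pair.

Such confusion requires a subunit that pairs with itself. Neither of yours does, even with ligand, so there is no competing dimer to share the peak.

Yes, you could make that assignment. We will run the three columns as requested and pool the dimer fractions. Divide the rate by the dimer concentration and report it as turnover of the tethered heterodimer.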